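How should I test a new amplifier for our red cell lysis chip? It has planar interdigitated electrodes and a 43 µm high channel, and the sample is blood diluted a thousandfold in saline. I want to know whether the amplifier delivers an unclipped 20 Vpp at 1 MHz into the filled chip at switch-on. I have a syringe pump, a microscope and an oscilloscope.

This is a setup in which the field can shift cells into places where it barely affects them. That matters whenever their fate is the readout. Left at rest, they settle over the electrode centres by negative dielectrophoresis and survive, which is why lysis thresholds are found under flow, at each speed, by comparing outlet with inlet.

Your readout, though, is a waveform. At that dilution the cells occupy under a thousandth of the volume, so the saline sets the load wherever they sit and whether or not they burst.

Simply fill the chip, leave the pump off, and put a ×10 probe across the pads. Trigger on a brief burst, read the amplitude, and look for flattened peaks.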